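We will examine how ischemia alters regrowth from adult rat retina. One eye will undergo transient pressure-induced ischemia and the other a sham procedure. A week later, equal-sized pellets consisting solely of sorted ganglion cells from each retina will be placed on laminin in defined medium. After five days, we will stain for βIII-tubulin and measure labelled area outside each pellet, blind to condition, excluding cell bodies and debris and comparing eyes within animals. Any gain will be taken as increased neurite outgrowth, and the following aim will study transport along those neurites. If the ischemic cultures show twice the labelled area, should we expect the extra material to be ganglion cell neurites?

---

The main issue is whether anything besides ganglion cell neurites could produce βIII-tubulin staining outside the pellet. In whole retinal explants, ischemia could increase the migration of reactive glia and other cells, and the marker is not perfectly specific in culture. Here, however, the pellets consist solely of sorted ganglion cells, and defined medium on laminin introduces no other cell type. There is no plausible source of non-neuronal processes.

Ganglion cells could themselves drift from the pellet or die and leave labelled fragments, especially after ischemia, but cell bodies and debris are excluded. Axons carried over from the retina are also unlikely to contribute, since dissociation and sorting strip away long processes. Blinding and comparison within animals limit scoring bias and variation between rats.

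Neurites could conversely be present but undercounted. βIII-tubulin is abundant in growing ganglion cell processes, so wholesale failure to stain is unlikely. Brighter staining or looser bundling could enlarge the measured area without a matching increase in length, but the material measured would still be neurites. Similarly, ischemia may select for hardier ganglion cell types, which would affect the explanation for a gain without changing the identity of the processes. A doubling of area therefore need not mean that each cell grew twice as far.

Yes, the extra material can be expected, with high confidence, to be ganglion cell neurites. The comparison can go ahead as planned, and those processes are a reasonable basis for the transport aim.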